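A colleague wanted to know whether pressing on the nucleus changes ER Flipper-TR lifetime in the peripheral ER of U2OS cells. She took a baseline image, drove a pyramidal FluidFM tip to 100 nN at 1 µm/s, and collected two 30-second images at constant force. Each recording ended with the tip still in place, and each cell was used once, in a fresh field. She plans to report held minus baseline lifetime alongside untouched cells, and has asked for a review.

Subtract each cell's baseline from its lifetime under load, just as she proposes. That difference answers her question, and the timing of her images makes it safe to interpret.

The trouble with pyramids comes when they are pulled out of a deep indentation. Withdrawal seems to deliver a second stress, lifting ER and envelope lifetimes beyond the values reached in contact, so a frame taken afterward cannot be treated as simple unloading. Her recordings all ended before the tip moved back, and no cell had been indented earlier. Withdrawal therefore cannot have contributed to any of her numbers.

She can finish in the ordinary way:

1. Outline the peripheral ER, nuclear envelope and contact site separately, so that a strong signal at the tip does not leak into the ER average.

2. Fit the decays by two-exponential reconvolution. Fix the short component within each image and keep the long lifetime.

3. For every cell and region, calculate held lifetime minus baseline. Treat the two held frames as separate time points, since the signal may creep at constant force.

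4. Calculate the same differences over matching intervals in untouched cells to measure drift.

5. Report how far the indented cells exceed that drift, with a confidence interval, counting cells rather than pixels as observations.

An increase beyond drift would be consistent with higher ER membrane tension. The dye reports lipid packing, so she should stop short of calling it proof of a mechanical cause. She should also state the tip shape, because pyramids load the ER more broadly than sharpened cylinders do. The more local loading of a cylinder would matter if she were looking for cytoskeletal drug effects, which pyramids can conceal. For the question she asked, her probe and analysis can stand.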